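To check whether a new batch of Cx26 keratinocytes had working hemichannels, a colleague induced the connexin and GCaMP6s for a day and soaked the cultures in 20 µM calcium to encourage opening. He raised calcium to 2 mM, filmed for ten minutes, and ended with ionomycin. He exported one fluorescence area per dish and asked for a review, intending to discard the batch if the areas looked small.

Most of the integrated signal in these keratinocytes belongs to a late, broad wave, which follows the spike seen in the first 20 seconds. A soak at 20 µM can eliminate the wave even when the channels work. Small areas would therefore be no reason to discard this batch.

He should plot the traces and look for a second peak at 2–3 minutes. He should then repeat with fresh confluent dishes held at 60 µM for 15 minutes at room temperature, keeping the final calcium at 2 mM. Uninduced dishes and dishes given 100 µM flufenamic acid will help show how much of the response depends on hemichannels.

For each dish, he should subtract a 20-second baseline, average over cells, and divide by the peak rise in about 0.4 µM ionomycin, which must clearly exceed both earlier peaks. The integral runs from calcium addition until just before ionomycin.

The wave may reflect store release that severe deprivation disables, but this is untested and the concentration limit is uncertain. Running a few starting levels side by side will show him which preserves the wave and best separates blocked from unblocked dishes.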